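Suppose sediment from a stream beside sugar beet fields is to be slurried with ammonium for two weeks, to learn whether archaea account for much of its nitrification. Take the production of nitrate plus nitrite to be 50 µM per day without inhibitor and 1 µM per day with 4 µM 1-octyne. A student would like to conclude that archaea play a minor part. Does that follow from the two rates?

Let the uninhibited rate be T and the archaeal share be a. Archaea then produce aT, and bacteria produce (1 − a)T. Neglect growth, and let octyne spare the archaea while leaving a fraction f of bacterial activity. The treated slurry produces aT + f(1 − a)T. Dividing by T gives the measured ratio:

R = a + f(1 − a).

The second term cannot be negative, so a ≤ R.

The customary reading sets f to zero. It misleads when substantial nitrate forms while bacteria keep growing under octyne, as happens in ammonium-amended slurries of shallow agricultural stream sediment. A large remainder must therefore be called "octyne-resistant nitrification" until bacterial amoA measurements show that the bacteria were stopped.

Here, however, the control is active and R = 1/50 = 0.02. Octyne has removed nearly all production, leaving almost nothing to misassign. Any bacterial activity hidden in that remainder would only make the archaeal share smaller. The student should go ahead and conclude that archaea contribute little to nitrification in this slurry.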